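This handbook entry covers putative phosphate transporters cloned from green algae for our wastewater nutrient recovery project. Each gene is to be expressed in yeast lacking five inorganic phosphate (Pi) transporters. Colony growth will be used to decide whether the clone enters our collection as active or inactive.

The usual first move is to plate on Pi alone and reject clones that fail. However, a protein can fail there and still outgrow the empty vector when glycerol-3-phosphate (G3P) is also supplied. The precedent is a single tree protein, EgPT8, on visually scored plates, so algal clones need their own check.

1. Prepare Pi plates with and without 1 mM G3P to look for an otherwise missed advantage. Add G3P-only plates to test its dependence on Pi.
2. Grow cells selectively with 1 mM G3P to an OD600 of 1, then withhold phosphate for 4 hours to reduce carryover.
3. Adjust to 0.5 and spot tenfold dilutions, so that inocula match.
4. Include the vector and a known transporter everywhere. On Pi alone, only the latter control should grow, which verifies selection.
5. Compare on days three and six, so that ages match.
6. Accept Pi-only rescue. Check other Pi-dependent advantages by tracer uptake, since growth cannot identify the substrate. Log an equal advantage on G3P alone as unresolved, and enter "no detectable activity" only when controls work and no advantage appears.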